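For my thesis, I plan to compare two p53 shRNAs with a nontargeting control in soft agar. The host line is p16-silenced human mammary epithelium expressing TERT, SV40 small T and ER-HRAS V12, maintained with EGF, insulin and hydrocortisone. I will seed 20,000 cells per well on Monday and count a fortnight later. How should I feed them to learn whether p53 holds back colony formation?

Keep EGF, insulin and hydrocortisone out until Thursday. Given from the start, they let control cells form abundant colonies, leaving your hairpins little to add.

On Monday, wash the cells and omit those supplements from both layers and the overlay. Retain 10% serum in the cell layer and overlay with 500 nM 4-hydroxytamoxifen. On Thursday, replace the overlay, including inducer, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone.

Expect substantially more knockdown than control colonies, although this timing isn't proven better side by side. Write up that difference as p53 limiting colony formation after transient supplement withdrawal.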